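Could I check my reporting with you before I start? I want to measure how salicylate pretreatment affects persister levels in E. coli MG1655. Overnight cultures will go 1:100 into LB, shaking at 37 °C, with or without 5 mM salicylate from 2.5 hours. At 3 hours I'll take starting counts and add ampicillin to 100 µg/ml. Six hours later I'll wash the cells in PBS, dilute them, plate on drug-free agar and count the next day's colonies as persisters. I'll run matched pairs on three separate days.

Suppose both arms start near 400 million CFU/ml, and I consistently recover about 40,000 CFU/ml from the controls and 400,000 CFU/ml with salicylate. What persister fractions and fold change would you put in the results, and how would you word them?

Your counts give 40,000 out of 400 million, or 0.01%, for the controls and 0.1% with salicylate. Before calling these persisters, I would consider whether resistant mutants could supply the colonies. Single mutations in MG1655 generally raise the ampicillin MIC only modestly from a few µg/ml, and mutants able to grow at 100 µg/ml should be very rare. Even a generous rough frequency of one in a billion gives less than one cell per ml, which would need about 17 to 20 doublings to reach your counts. That means growing at nearly drug-free speed for all six hours, and doing so to a similar extent on three days despite the chance timing of mutations. This is implausible, although restreaking some survivors on ampicillin would easily confirm it.

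The other question is whether ordinary cells get killed thoroughly in both arms. Salicylate stays in the flask, slows growth somewhat and may raise the MIC roughly two- to fourfold, but that leaves the dose several times above it. The strain makes little beta-lactamase, so the drug should last. Your cultures are fairly dense, but still several-fold below their final yield in LB, and their similar starting counts argue against a large growth difference. With a rough killing half-time of 10 to 20 minutes, six hours allows at least 18 halvings, compared with the 10 to 13 needed to reach your fractions. You should therefore be sampling the tolerant tail, though one time point does not itself demonstrate biphasic killing.

I would report fractions of 1 × 10⁻⁴ and 1 × 10⁻³, calculated against each culture's own starting count, and write: "Salicylate (5 mM, added 30 minutes before ampicillin and present throughout) increased the persister fraction approximately tenfold, from 0.01% to 0.1%. Persisters were defined as cells forming colonies after six hours in 100 µg/ml ampicillin (three independent paired experiments)."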